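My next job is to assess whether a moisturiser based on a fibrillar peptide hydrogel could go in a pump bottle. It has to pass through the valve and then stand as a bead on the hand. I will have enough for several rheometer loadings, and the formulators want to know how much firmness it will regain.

The natural first move is to push G″ above G′ once and watch the rebound. That could mislead me. Some fibrous gels in silicone oil flow at 100% strain and heal almost fully, yet recover about a tenth of their measured G′ after extended 700% shear. A hydrogel might differ, but finding out is cheap.

I'll give fresh loadings either 100% or, lacking a valve estimate, 700%, with identical shear times, rests and linear probing. The formulators will get both recoveries as percentages of the untouched G′, with conditions attached.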